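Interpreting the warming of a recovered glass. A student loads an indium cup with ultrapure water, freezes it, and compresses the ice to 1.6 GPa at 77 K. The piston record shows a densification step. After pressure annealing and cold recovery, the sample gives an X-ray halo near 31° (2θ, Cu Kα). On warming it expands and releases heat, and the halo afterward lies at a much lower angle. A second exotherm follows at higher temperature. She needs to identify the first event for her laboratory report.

Observations like these can mislead when a glass holds enough solute to govern its mobility. Such a glass may soften and lose its densification at nearly the temperature where water transforms, giving a similar exotherm and halo shift through relaxation alone. One then has to ask whether the pressure-annealed dense glass retains a separate, lower glass transition, and confirm the answer by diffraction. Reports differ on the concentration at which the trouble begins, so anyone studying solutions should check it with their own series.

This cup was filled with ultrapure water. There is no solute to dominate the glass, and the conversion between water's amorphous forms is well established. The student can use the ordinary assignment from end states and heat release, as follows.

1. Inspect the recovered sample's pattern. After accounting for reflections from indium and the holder, confirm that there is a broad halo with no appreciable crystalline ice.
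2. Draw a baseline across the first exotherm and record its onset together with the heating rate. Integrate the excess heat flow over time and divide by the amount of water to obtain the heat released per mole.
3. Examine the pattern taken after that event and before the second. It should still be amorphous, which excludes crystallization as the main source of the heat.
4. Compare both halo positions with accepted values for high-density and low-density amorphous ice. If the reference used another wavelength λ, convert with Q = 4π sin θ/λ, where θ is half the scattering angle.
5. Confirm that ice reflections appear after the second exotherm, identifying it as crystallization.

With these routine checks satisfied, she should report the first event as the polyamorphic transition from high-density to low-density amorphous ice. She needs no concentration series or concentrated reference to say so.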